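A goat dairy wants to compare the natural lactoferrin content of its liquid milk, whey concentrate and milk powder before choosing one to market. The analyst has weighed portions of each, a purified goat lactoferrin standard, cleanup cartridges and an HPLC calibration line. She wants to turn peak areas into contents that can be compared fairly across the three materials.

Suppose a portion contains an amount T. Extraction releases a fraction e, and heparin cleanup delivers a fraction c of that, so the measured amount is M = ecT. Directly injected standards undergo neither step and cannot reveal ec.

Adding a known amount S before extraction gives M′ = ec(T + S), provided it behaves like the resident protein. Subtraction yields percentage recovery, 100(M′ − M)/S. Both fractions depend on the material, so measure this for all three.

Begin with two extractions in warm 0.2 M phosphate, pH 8. Plain phosphate is often adequate, although laboratories obtain conflicting, unexplained recoveries from partially hydrolysed formula.

A value under 90% calls for helping both e and c. Combine 2 M urea to loosen matrix interactions, 80 mM NaCl to curb nonspecific attraction, 4 mM EDTA to sequester interfering calcium, and 0.16% Tween 20, probably reducing hydrophobic sticking. Prepare these in phosphate at pH 6.0, since recovery declines towards 8. Capture tolerates this much urea. Below 100 mg/100 g, consider pooling two or three extracts.

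The recipe rests on one laboratory's work with bovine protein, so repeat the spikes to establish whether it suits goat material.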